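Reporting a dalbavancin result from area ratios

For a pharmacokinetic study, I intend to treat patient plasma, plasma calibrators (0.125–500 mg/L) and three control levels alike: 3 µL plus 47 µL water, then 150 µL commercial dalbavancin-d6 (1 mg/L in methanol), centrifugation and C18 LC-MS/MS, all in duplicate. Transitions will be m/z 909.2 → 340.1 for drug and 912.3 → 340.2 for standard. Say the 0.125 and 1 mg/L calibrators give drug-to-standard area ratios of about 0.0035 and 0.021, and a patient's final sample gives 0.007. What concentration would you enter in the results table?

I notice that an eightfold rise in concentration gives only a sixfold rise in ratio, so there is a background. The slope is 0.0175/0.875, or 0.020 per mg/L, and the intercept is 0.001.

Isotope dilution works most simply for small synthetic molecules with clean labels and well-separated masses. Dalbavancin is large, semisynthetic and chlorinated, so I should check both properties. Could the standard contain unlabelled drug? It is added at the equivalent of 50 mg/L in plasma, so just 0.1% would explain the intercept, worth 0.05 mg/L. But every calibrator and sample receives the same amount, and the fitted intercept removes it. It would mislead me only if I forced the line through zero or changed standard solution between them.

The broad isotope envelope could also put some drug signal into the standard's channel. That may bend the curve at hundreds of mg/L, but here the standard exceeds the drug more than a hundredfold, making it negligible.

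My patient is bracketed by identically treated plasma calibrators, so I calculate (0.007 − 0.001)/0.020. With the controls passing, I would enter 0.30 mg/L.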